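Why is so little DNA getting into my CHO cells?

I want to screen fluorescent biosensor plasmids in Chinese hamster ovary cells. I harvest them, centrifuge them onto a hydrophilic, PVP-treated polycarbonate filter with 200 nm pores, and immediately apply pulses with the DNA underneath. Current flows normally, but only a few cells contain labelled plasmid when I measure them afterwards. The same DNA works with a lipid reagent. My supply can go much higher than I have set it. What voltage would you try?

**Best answer**

I would test an alumina-coated filter before turning anything up. Delivery depends on close contact between a cell and the pores beneath it, and centrifuging does not guarantee that contact. Normal current tells you little, since it also flows through uncovered pores.

With INS-1 beta cells pulsed minutes after spinning, bare and PVP-treated polycarbonate barely deliver, and fibronectin does not appear to fix it. Alumina works dramatically better, probably because cells grip it early and seal. That knowledge comes from a single line and the mechanism is inferred, so check it in CHO as follows.

1. Ask a cleanroom for roughly 12 nm of alumina, applied by atomic layer deposition at 90 °C, on filters with 200 nm pores and around 0.6% porosity. Keep some uncoated for comparison.
2. Check coverage by multiplying the porosity fraction by (cell diameter / pore diameter)². A 14 µm cell covers roughly 29 nominal pores.
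3. Spin cells onto both surfaces at 200g for one minute. The usual starting density is 2,700 cells/mm², which you may need to reduce for larger cells.
4. Put each filter on labelled plasmid at 0.2 mg/ml in water, keeping your real spin-to-pulse interval. Try 28 V across a 0.5 mm gap, using 200 µs pulses at 40 Hz in two 40-second trains.
5. Read uptake at once, with untreated and no-DNA pulsed controls.
6. Replate a counted number of cells. After 48 hours, measure biosensor expression and count what remains, because staining for viability ignores cells lost in washes.
7. Leave cells on spare filters for about five hours. Clumps where you expect separate, spread cells point to weak adhesion.

Tune the voltage once you have settled the surface. If uptake improves but only the DNA samples lose cells, try a lower plasmid concentration.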